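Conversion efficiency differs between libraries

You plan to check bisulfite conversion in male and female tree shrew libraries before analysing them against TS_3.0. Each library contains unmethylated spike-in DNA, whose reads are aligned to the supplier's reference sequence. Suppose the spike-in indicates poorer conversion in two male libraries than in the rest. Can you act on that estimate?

Yes. Chromosome labels matter when a comparison between sexes relies on the assembly's coordinates, because part of the TS_3.0 X is present only in males and is likely misassembled Y. Your spike-in reads map to their own reference, so those labels play no part in this estimate.

Calculate conversion as usual, dividing converted calls at spike-in cytosines by the sum of converted and unconverted calls at those positions. Apply your normal acceptance criterion to both sexes, and remake any library that fails it.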